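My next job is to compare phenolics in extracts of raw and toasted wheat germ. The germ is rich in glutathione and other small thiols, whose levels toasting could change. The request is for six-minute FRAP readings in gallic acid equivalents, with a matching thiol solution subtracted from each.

That subtraction worries me. In defined solutions, a nearly silent thiol at twice the phenol's concentration about doubles its signal, and at worst nearly quintuples it, perhaps by adding to quinones and redox cycling.

Wheat germ needs its own check, so I'll read extract and cysteine separately and together. If the mixture beats the sum by over 10%, I'll add highly toxic mercury(II) acetate, 2.5 moles per mole of thiol, before the reagent, then spike again to confirm. CUPRAC gives an additive total, but I need phenolics, so I'll prepare for masking.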